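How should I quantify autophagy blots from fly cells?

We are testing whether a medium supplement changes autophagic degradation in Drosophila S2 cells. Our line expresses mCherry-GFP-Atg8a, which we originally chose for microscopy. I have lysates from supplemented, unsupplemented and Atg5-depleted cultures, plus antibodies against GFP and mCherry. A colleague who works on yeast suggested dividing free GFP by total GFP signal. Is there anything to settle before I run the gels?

First establish which fragment autophagy produces in your cells. The yeast calculation assumes a single GFP tag. A tandem reporter can lose its Atg8 portion while the fluorophores remain attached to each other. In NH4Cl-treated Dictyostelium, that pair can accumulate with no detectable free GFP, so the yeast calculation would give almost zero whether autophagy worked or not. That evidence covers one construct and treatment, and your fly reporter may well release free GFP. Here is how to find out.

1. Calculate fragment sizes from your construct, including linkers. Expect roughly 70 kDa for the whole reporter, 54 kDa for mCherry-GFP and 27 kDa for GFP.
2. Run all three conditions together and keep the membrane from 20 to 100 kDa.
3. Probe for GFP, mCherry and, if possible, Atg8a. The joined pair should react with both fluorophore antibodies and lack Atg8a.
4. See which fragments weaken relative to the whole reporter after Atg5 depletion. If the 54 kDa band does, count it as product, even though it looks like an unfinished intermediate.
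5. If products are faint, try slowing lysosomal digestion equally across conditions, keeping untreated controls. Dictyostelium receives 100 mM NH4Cl twice for two hours each, but you must establish a suitable dose for S2 cells.
6. If the pair passes these checks, subtract background on the anti-GFP blot and calculate fraction cleaved = mCherry-GFP / (mCherry-GFP + whole reporter). Add free GFP to numerator and denominator only if it appears and depends on autophagy. If it is the only such fragment, score it alone as the product.
7. Image live cells and calculate red-only puncta / (red-only + yellow puncta). This should shift in the same direction as the blot, though the size of the shift may differ.

The index compares cultures that were otherwise handled identically. It does not give an absolute degradation rate.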